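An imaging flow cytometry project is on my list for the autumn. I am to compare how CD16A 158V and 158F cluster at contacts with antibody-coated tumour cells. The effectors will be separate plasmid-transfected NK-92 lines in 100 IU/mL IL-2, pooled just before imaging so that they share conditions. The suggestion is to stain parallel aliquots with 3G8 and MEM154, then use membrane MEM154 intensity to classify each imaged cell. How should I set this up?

Each cell's membrane intensity comes from bound antibody on top of autofluorescence and nonspecific staining. On these transfectants MEM154 adds little even when the receptor is V, plausibly because there isn't much receptor to bind. V and F are poorly separated, and recording that light with a camera doesn't change what is bound. If I called the dim cells F, I would put V cells in my F group and blur any difference in clustering. I can't assume that a brighter fluorophore would fix this, since that hasn't been demonstrated.

So identity has to be settled before pooling. I'll sequence each line's cDNA across codon 158, requiring correct calls from known genotypes and clean controls lacking template or reverse transcriptase. I'll check surface CD16A on a separate aliquot with 3G8, which recognises both forms but can't tell me which I have.

That sequence won't identify individual cells once they are mixed. I'll therefore keep the verified lines in separate tubes, image them in the same session with identical settings, and take each cell's variant from its tube.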